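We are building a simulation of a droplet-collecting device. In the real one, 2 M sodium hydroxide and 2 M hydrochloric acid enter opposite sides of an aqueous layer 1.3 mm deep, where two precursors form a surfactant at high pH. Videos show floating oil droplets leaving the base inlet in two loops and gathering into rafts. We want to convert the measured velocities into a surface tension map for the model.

Measure the flow with each precursor omitted in turn before converting any velocity into surface tension. Keep both feeds, their rates and the depth unchanged.

The reason follows from what sets surface speed. Take depth h, width L and viscosity μ. A feed rate Q crossing an area hL gives Q/(hL). Surface stress Δγ/L, balanced by viscous shear with a return flow, gives Δγh/(4μL). Molar feeds also differ in density, creating a pressure gradient of order Δρgh/L. Balancing that against viscosity gives Δρgh³/(48μL), which can reach millimetres per second at your depth.

The camera records all three together. Inverting with Δγ = 4μLu/h therefore credits the whole speed u to surface tension, even though the feeds can produce paired loops without surfactant.

Score loops and rafts separately in the controls. If loops survive both omissions while rafts vanish, model a feed-driven circulation with surfactant-dependent clustering. Compare speeds for any additional surfactant contribution. Before coding the circulation as buoyancy, check that it weakens when feeds and bath are density-matched.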